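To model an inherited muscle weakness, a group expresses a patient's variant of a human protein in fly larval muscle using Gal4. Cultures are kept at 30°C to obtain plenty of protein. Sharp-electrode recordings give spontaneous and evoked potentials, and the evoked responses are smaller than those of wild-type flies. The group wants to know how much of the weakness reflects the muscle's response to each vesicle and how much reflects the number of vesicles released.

An evoked potential is built from single-vesicle responses. If these add roughly linearly, its mean is E = s × n, where s is mean miniature amplitude and n is quantal content. Begin by calculating n = E/s for each junction.

Next, consider what sets s. Starting from the wild-type value s₀, the driver contributes a factor d and the variant a further factor m, giving s = s₀dm. With warm rearing, d can be around two thirds. The neuron offsets the driver by raising release from n₀ to about n₀/d. If the variant changes release by a further factor q, then n = n₀q/d.

Dividing by wild type therefore yields dm and q/d, both of which mix driver and variant. In particular, when q equals d, release looks normal although the variant has cut it by a third. The group would blame small quanta, which the driver caused. Requiring a difference from both controls would miss the same release defect.

To separate the factors, rear wild-type, heterozygous driver, transgene-only and expressing larvae together. Estimate d from the driver's miniatures relative to wild type. Check transgene-only animals against wild type for leak or insertion effects. Then divide the expressing larvae's s and n by the driver's values to obtain m and q.

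The evoked response relative to the driver is mq. When m falls, full compensation thus requires q ≈ 1/m. A q between 1 and 1/m is partial, and q ≤ 1 means nothing further was compensated. If m stays near 1 while q falls, either existing compensation or baseline release has declined.

Finally, q also depends on temperature, since heat combined with impaired receptors can stop compensation. Repeat at 25°C, confirm protein levels, and show that a comparable receptor impairment is compensated. Check input resistance and bouton number, which heat can reduce. The driver effect is unexplained and sparsely documented, so rely on your own estimate of d.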